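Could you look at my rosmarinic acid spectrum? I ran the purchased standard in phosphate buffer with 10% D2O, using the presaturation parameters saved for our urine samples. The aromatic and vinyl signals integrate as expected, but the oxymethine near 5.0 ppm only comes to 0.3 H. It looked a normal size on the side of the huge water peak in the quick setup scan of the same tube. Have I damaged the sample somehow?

Your sample is almost certainly fine, and the presaturation is suppressing the oxymethine along with the water. It sits only about 0.2 to 0.3 ppm away, close enough to be partly saturated. Its normal size in the setup scan is the giveaway, and hydrolysis would have produced new caffeic acid and danshensu signals.

To confirm this and recover the signal, I'd work in this order:

1. Rerun the same tube with 10 to 12 dB more attenuation on the presaturation, resetting the receiver gain. If the oxymethine grows relative to the aromatics, you have your answer. Shim well and centre the irradiation on the water so the weaker field still works.
2. If you need a reliable integral in buffer, make a fresh sample in fully deuterated buffer and run it without suppression, with a delay of at least five times the longest T1. Around 20 seconds is a sensible start.
3. If residual water still crowds it, warm to about 35 °C. Water moves upfield by roughly 0.01 ppm per degree, away from your peak.
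4. If you only need an identity check, use DMSO-d6, where water is well clear at about 3.3 ppm.

If the standard has to match your urine runs, keep the saved parameters and quantify from a well-resolved aromatic or vinyl signal, leaving the oxymethine out. WATERGATE and excitation sculpting also attenuate peaks this close to water, so switching is unlikely to help.

Do the rerun soon and keep the tube cold and dark meanwhile, because catechols slowly oxidise in neutral buffer.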